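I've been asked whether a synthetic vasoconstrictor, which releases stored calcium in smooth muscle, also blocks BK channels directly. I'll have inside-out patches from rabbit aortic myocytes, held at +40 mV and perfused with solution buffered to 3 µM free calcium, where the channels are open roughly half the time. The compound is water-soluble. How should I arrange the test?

I'd be judging an inhibitor in one simplified condition, and that misleads when the condition lacks the drive that the inhibitor opposes. On intact resting cells, BK channels barely open, and an agonist's calcium rise can offset its inhibition. There I would first hold calcium high with ionomycin in a calcium-containing bath.

But that masking needs scarce openings or calcium that can change. My patches have left the cell behind, the buffer fixes their calcium, and they are already busy. Direct block has nowhere to hide.

I'll simply record baseline, compound and washout for about three minutes each, at constant voltage and calcium, and compare open probability and unitary current.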